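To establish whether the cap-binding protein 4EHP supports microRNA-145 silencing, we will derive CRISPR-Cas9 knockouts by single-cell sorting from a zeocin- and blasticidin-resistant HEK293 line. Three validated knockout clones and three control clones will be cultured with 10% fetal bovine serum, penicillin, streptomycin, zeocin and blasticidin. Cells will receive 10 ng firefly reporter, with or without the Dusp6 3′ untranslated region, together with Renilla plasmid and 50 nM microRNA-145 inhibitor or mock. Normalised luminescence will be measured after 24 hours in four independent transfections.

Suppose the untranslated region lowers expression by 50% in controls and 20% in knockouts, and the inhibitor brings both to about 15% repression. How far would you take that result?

I'll first isolate the part that depends on the microRNA. The inhibitor raises expression from 0.50 to 0.85 in controls, about 1.7-fold, but only from 0.80 to 0.85 in knockouts. Most of the inhibitor-sensitive repression has gone.

Could mycoplasma do that? Penicillin and streptomycin wouldn't exclude it, but general effects on translation largely cancel against Renilla and the reporter lacking the UTR. Infection would have to track genotype across six clones from one parent and selectively weaken microRNA-145 repression. I find that very unlikely.

I also wonder whether the knockouts simply contain less microRNA-145. They would need a substantial fall in all three clones. That is less likely than a direct role for a cap-binding repressor known to associate with the silencing machinery, and microRNA qPCR would check it.

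I would conclude that 4EHP is needed for most microRNA-145-dependent silencing of the Dusp6 UTR reporter in these cells, with about 15% repression apparently independent of both. I would stop short of claiming that this is translational repression rather than decay, that it requires cap binding, or that it extends to endogenous DUSP6. Those claims need reporter RNA levels, rescue with wild-type and cap-binding-mutant 4EHP, and endogenous measurements, respectively.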